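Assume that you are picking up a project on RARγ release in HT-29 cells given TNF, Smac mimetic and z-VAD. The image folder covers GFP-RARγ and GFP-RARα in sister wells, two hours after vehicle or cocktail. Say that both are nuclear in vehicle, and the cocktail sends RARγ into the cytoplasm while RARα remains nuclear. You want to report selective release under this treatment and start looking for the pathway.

Selectivity is in question when a treatment lacks a matched nuclear comparator. Here RARα stays nuclear under the only cocktail being claimed, so proceed normally.

1. Report selective release relative to RARα, naming the cells and cocktail, because that is what the images establish.
2. Apply the ingredients singly to learn which is sufficient.
3. Score release separately from death, since one need not depend on the other, and use inhibitors and mutants to narrow down the pathway.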